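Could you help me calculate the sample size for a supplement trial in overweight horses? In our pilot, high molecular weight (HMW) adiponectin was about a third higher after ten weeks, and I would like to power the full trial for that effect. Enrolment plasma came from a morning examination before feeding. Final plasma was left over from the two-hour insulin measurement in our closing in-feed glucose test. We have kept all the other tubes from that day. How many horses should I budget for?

First, re-estimate the effect using plasma drawn before the final glucose meal. That meal can raise HMW adiponectin by around 20–50% in two hours, enough to explain your whole improvement. A trial powered on that figure could be far too small.

1. Find the final day's pre-meal tubes, and confirm that both they and the enrolment samples followed at least three hours without hay or concentrates.
2. Assay them alongside the enrolment and two-hour plasma.
3. For each horse, subtract the final pre-meal concentration from the two-hour concentration. Apply a Wilcoxon signed-rank test to these differences, and compare their size with your apparent benefit.
4. Calculate final pre-meal minus enrolment values. Use their standard deviation in the power calculation, and their mean to judge whether a worthwhile effect remains plausible.

Don't simply deduct a standard percentage, because horses respond very differently. If no pre-meal plasma exists, resample at rest while the horses are still supplemented. Failing that, the pilot cannot separate supplement from sampling effects. In the full trial, collect adiponectin before feeding at every visit.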